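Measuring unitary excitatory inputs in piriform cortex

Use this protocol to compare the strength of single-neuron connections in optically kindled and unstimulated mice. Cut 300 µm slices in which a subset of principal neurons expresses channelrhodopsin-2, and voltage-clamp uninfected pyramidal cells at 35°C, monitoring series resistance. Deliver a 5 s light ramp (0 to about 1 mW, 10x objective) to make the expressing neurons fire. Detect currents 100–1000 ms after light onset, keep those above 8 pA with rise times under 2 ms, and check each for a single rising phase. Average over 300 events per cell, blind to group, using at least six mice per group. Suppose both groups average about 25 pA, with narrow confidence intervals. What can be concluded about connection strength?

The interpretation depends first on whether each event comes from one presynaptic neuron. A brief flash would fire many together, but a slow ramp brings cells to threshold at different times according to their expression and excitability. Piriform recurrent connections are also sparse, so only a small fraction of those cells contact the recorded neuron. At an illustrative 20–50 events per second, the chance of another arriving within a millisecond of a given event is roughly 2–5%. More widely separated pairs will generally fail the rise-time or single-phase checks. Summation would have to be common, and differ between groups, to conceal a substantial change, which is unlikely here.

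Spontaneous currents also enter the average and could dilute a difference. They would need to form a large share of the events, whereas a ramp that drives many neurons should raise the rate well above background. Comparing event rates before and during illumination in the same recordings will show the size of that share.

Finally, only detected events are measured. A mean of 25 pA is about three times the 8 pA cutoff, so an appreciable general strengthening or weakening should still shift it, although failures and the smallest inputs go uncounted.

The supported conclusion is that kindling produced no appreciable change in the amplitude of unitary excitatory currents from the labelled neurons onto pyramidal cells. These average about 25 pA in both groups, and the confidence interval on the difference sets the largest change compatible with the data. This is connection strength measured as the size of a successful response during ramp-driven firing. It leaves open changes in connection number, release probability or inhibition.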